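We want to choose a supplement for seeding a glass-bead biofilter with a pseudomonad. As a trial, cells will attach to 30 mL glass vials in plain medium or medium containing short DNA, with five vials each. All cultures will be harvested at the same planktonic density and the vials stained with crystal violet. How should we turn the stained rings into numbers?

Best answer: Most people would worry about unequal growth in the liquid, but your matched densities cover that.

I'd look at the transfer from surface to cuvette. A step that holds back some target makes totals read low, and it distorts rankings if the loss varies among samples. Ecologists meet such losses when coarse cartridge filters remove tiny cells that ought to pass, probably by catching them deep in the fibres.

Your attached layer can hold back stain, and short DNA can make it hold more. You might therefore reject a useful supplement.

Don't rely on ethanol alone, because its eluates can agree closely even when the rings bind different amounts. Shake each vial gently with 5 mL of ethanol for an hour, making sure that it reaches the whole ring, and read at 570 nm. Drain, repeat with 5 mL of 10% acetic acid, and read against acid. Include uninoculated vials with and without DNA, since the dye binds DNA too. Compare both fractions before choosing.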